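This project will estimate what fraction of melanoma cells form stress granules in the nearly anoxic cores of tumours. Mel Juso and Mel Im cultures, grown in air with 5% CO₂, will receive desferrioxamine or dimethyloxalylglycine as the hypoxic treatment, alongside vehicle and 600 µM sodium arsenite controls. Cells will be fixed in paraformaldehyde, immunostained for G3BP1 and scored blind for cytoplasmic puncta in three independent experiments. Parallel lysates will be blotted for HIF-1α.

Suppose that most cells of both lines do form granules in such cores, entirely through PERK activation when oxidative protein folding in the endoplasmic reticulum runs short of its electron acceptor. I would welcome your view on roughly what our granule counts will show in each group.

The counts depend on whether the treatments reproduce the part of anoxia that causes granules. Under your supposition, that is a shortage of oxygen itself. ERO1 normally passes electrons from disulfide bond formation to oxygen. When oxygen runs out, misfolded proteins accumulate, PERK phosphorylates eIF2α, translation initiation stalls and granules assemble.

Desferrioxamine and dimethyloxalylglycine act elsewhere. The first chelates iron and the second competes with 2-oxoglutarate, so both inhibit the prolyl hydroxylases that mark HIF-1α for destruction. Cells growing in air still have ample oxygen for ERO1, a flavoprotein that needs neither iron nor 2-oxoglutarate for catalysis. The trigger you propose will therefore be missing. A strong HIF-1α band will confirm that the drugs worked, but will say nothing about oxidative folding.

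High doses or long exposures, particularly of desferrioxamine, could produce some granules through other stresses, but that fraction would not estimate the one in tumour cores. Arsenite acts mainly through a different eIF2α kinase, HRI, so it will show only that the cells can make granules and that your staining detects them.

To answer your question, use a chamber at about 0.1% oxygen or below, with pre-equilibrated medium, and fix the cells before they reoxygenate, since granules can dissolve quickly. Blot for PERK activation and phosphorylated eIF2α, and include a PERK inhibitor. Staining pimonidazole-labelled tumour sections for G3BP1 would give a more direct estimate for the cores.

As the project stands, I would expect roughly 0–5% granule-positive cells with vehicle and about 80–100% with arsenite in both lines. Both mimics should give counts at or only slightly above vehicle despite clear HIF-1α stabilisation, badly underestimating the majority of cells that form granules in the tumour.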